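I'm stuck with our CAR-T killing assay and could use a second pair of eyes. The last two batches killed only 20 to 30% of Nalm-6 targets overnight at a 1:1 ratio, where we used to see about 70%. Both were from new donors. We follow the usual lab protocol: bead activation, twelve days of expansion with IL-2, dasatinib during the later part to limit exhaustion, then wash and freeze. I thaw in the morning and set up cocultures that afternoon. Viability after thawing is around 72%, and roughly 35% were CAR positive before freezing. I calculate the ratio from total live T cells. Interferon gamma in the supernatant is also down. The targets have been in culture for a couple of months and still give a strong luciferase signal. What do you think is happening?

My best bet is that the cells haven't recovered from thawing, possibly compounded by dasatinib carryover. Both reduce killing and interferon gamma, and new donors may tolerate the same protocol less well. In order, I'd consider:

1. The cells need a rest. Viability of 72% suggests stress, and more will die overnight. Rest them for 18 to 24 hours at 1 to 2 million/mL, then recount.

2. Dasatinib is lingering. Its inhibition reverses quickly once it's removed, so check the dose and washes for these batches. Wash twice after thawing, and next time withdraw it 24 hours before freezing.

3. There are too few effectors. Your 1:1 is at best about 0.35:1 in CAR-positive cells. Restain after resting, dose on live CAR-positive cells and compare with earlier batches' percentages.

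4. The donors are weaker or the targets have drifted. Luciferase says nothing about antigen, so stain for CD19, assuming that's your target, and thaw early-passage Nalm-6.

On one plate, compare freshly thawed and rested cells at CAR-positive ratios of 3:1, 1:1 and 0.3:1. Include untransduced T cells, targets alone and an old good batch if available. Rescue by resting points to thaw stress or dasatinib, while failure of the old batch implicates the targets or assay. If only the new batches stay weak, remake them alongside a proven donor, with and without dasatinib.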